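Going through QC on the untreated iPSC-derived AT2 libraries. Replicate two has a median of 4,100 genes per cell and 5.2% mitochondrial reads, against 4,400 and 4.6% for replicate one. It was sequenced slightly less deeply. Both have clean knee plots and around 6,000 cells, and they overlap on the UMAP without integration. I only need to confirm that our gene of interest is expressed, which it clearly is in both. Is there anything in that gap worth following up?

No, there's nothing in that gap worth following up. A difference of about 7% in median genes per cell is ordinary variation between libraries, and it goes in the direction you'd expect from shallower sequencing. Mitochondrial fractions of 4.6% and 5.2% are both comfortably low for iPSC-derived AT2 cells, and a 0.6 point difference doesn't suggest a stressed or damaged sample.

The clean knee plots, similar cell recovery and overlap without integration all say that the replicates agree well. Your gene is clearly detected in both, so you have your answer, and there's no need to resequence, downsample or batch correct.

To finish up, I'd do the following:

1. Keep both replicates and apply the same filtering approach to each, using the thresholds you already have.
2. Make one dot plot or violin plot of your gene, split by replicate, alongside AT2 markers such as SFTPC, SFTPB and NKX2-1. That shows both the expression and the identity of the cells in a single figure.
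3. Report the percentage of cells with detectable expression in each replicate. It may be slightly lower in replicate two because of depth, and in both it will tend to underestimate the true fraction, since single-cell sequencing misses many transcripts.
4. Record reads per cell with the other QC figures, so the small difference explains itself to anyone reading later.

For your notes, it's enough to say that both libraries passed QC with comparable metrics and that the gene was detected in each.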